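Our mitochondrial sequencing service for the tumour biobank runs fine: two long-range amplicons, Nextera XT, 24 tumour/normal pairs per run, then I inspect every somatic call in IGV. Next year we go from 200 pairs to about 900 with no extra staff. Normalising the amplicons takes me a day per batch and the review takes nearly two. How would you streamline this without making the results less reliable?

I'd tackle review first, by inspecting only flagged calls.

- Automatically accept SNVs above about 5% with good depth, balanced strands and a clean normal. Keep IGV for indels, lower fractions, homopolymers, primer sites and recurrent calls, presented in one igv-reports page.
- Replace individual normalisation with plate-based PicoGreen and a calculated dilution worklist. SequalPrep plates save more pipetting if your yields consistently saturate them.
- Automate pairing, contamination and per-amplicon coverage checks, and keep a blank and a low-level mixture control in every run.

Before switching, test the rules against last year's manual decisions, tightening them until no rejected call passes, and run one batch with both normalisation methods. Afterwards, audit 5% of accepted calls. If depth and indexes allow, 48 pairs per run would also cut 38 batches to 19.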